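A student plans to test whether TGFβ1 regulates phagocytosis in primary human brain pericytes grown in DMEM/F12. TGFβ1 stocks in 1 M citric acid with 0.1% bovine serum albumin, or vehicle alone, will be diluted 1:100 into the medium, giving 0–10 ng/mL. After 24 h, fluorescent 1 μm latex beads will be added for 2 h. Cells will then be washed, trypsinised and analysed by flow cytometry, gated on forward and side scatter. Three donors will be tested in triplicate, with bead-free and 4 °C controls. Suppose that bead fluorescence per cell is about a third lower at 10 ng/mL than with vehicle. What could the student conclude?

Let's start with the signal, which is beads travelling with each gated cell. Surface beads contribute, but trypsin and the 4 °C control largely cover that. Sick cells also take up fewer beads, and scatter gating won't exclude them all. Could TGFβ1 cause enough injury to remove a third of the signal? At 10 ng/mL for a day, that is unlikely.

Now we follow the vehicle. Diluting 1 M citric acid 1:100 gives 10 mM, with up to 30 mM acid equivalents. DMEM/F12 contains roughly 14–29 mM bicarbonate, sometimes with HEPES, so we would exhaust much or all of its buffering. We should expect yellow medium, at roughly pH 6 or well below. Citrate will also bind most of the calcium and magnesium needed for adhesion and uptake.

Both arms receive this, so the vehicle alone doesn't explain their difference. However, we would be comparing injured, possibly detaching cells, and even without any regulation of phagocytosis, a shift in which cells survive could move the signal by a third.

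We can conclude only that bead signal was lower among cells recovered from acidified, citrate-loaded medium. The student should remake the stock in about 4 mM HCl or 10 mM citrate with albumin, check the final pH, and repeat with untreated wells, cell counts and a viability dye.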